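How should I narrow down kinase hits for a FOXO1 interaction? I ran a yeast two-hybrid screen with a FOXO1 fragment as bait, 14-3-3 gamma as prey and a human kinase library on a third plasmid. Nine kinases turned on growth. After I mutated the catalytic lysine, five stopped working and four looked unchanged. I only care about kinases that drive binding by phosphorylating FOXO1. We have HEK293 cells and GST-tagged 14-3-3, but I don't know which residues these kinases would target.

Most people would keep the five and bin the four, but that risks losing good candidates. Your prey binds many kinases, and one that also touches FOXO1 could hold the pair together without catalysis. Once that is sufficient for growth, the plate looks the same whether or not the active enzyme also phosphorylates FOXO1. Use the plates to set priorities, and classify the hits this way.

1. Retransform all nine, including dead-kinase and empty-prey controls. Reject only unrepeatable or prey-independent hits. Label those with growing mutants "activity dispensable in yeast; phosphorylation undetermined".
2. Co-immunoprecipitate both forms of each kinase with 14-3-3. A positive result supports possible bridging, but is no reason to exclude the kinase.
3. Put every retained hit into HEK293 cells with FOXO1, comparing active kinase, dead kinase and empty vector at similar expression. Immunoprecipitate FOXO1 and calculate phosphoprotein stain over total protein for its band. This works without knowing the residues.
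4. Incubate matching lysates with your GST-14-3-3 on beads, and calculate bound FOXO1 over input FOXO1.
5. Make your cut on these two ratios. Both must be higher with active kinase than with either control, by more than replicates differ. Apply that rule to the five as well, since needing activity in yeast does not guarantee bait phosphorylation in human cells. List failures as "not detected", because FOXO1 carries many phosphates and the stain could miss one more.
6. Run a dose series of active and dead kinase against a FOXO-responsive reporter. The clearest ones to start with required activity in yeast and showed no prey binding.

Support for the bridging explanation is limited and indirect, so I can't say how often the plates mislead. Steps 3 and 4 will show whether they did for your pair. Afterwards, assigning a site takes a non-phosphorylatable FOXO1 mutant, claiming direct phosphorylation takes purified components, and claiming a normal cellular role takes depleting or inhibiting the endogenous kinase.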